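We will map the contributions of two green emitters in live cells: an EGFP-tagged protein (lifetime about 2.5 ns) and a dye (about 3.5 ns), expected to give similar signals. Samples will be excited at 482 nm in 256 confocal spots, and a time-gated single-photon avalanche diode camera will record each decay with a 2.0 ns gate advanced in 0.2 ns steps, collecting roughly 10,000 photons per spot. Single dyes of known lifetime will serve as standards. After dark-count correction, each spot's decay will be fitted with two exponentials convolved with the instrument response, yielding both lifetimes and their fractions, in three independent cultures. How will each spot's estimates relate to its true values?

From a molecule's point of view, each excitation ends in a photon after a random delay, and delays averaging 2.5 and 3.5 ns overlap almost entirely. An equal mixture looks very like one emitter at 3.0 ns. With 10,000 photons, you can locate that mean to roughly 1 to 2%, but the curvature revealing two components is only about two to three times the noise, even ideally. The finer shape needed to determine their fractions as well lies below the noise. For example, equal parts of 2.5 and 3.5 ns will be practically indistinguishable from 80% at 2.75 ns and 20% at 4.0 ns. Wide gates and background worsen this, and single-dye standards can fit perfectly without revealing it.

Meanwhile, the molecules are repeatedly illuminated while the gate advances, so bleaching or movement could masquerade as a change in decay. Gentle illumination and rapid repeated sweeps should keep this small, but even perfectly stable cells would leave the fitting problem.

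Each spot's lifetimes and fractions will therefore scatter widely around, and often far from, their true values, with strongly correlated errors. Some fits will collapse to one lifetime or hit their bounds, and the fraction map will largely reflect noise and starting guesses. Only the mean lifetime will be dependable. Measure each lifetime in singly labelled cells under the same conditions, fix those values, and fit only the fractions, which should give roughly 3 to 5 percentage points of precision if the lifetimes are uniform. Freeing everything would need roughly a million photons or more per spot.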